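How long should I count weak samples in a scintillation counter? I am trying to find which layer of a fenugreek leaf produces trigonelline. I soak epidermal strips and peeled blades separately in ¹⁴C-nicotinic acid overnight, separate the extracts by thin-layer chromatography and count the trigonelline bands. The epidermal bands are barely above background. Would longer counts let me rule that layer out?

Longer counting cannot recover lost product. Soaked lupin epidermis loses almost all its alkaloids within hours. Fenugreek might too, so compare unlabeled trigonelline before and after soaking.

Let intact leaves take up the tracer through their petioles instead, and strip them only when sampling, at several times across a day. Count precursor and product bands, and assay total trigonelline. Look for an early lead in product radioactivity per milligram and per mole of trigonelline that precursor supply cannot explain. Then localize the biosynthetic enzyme's expression, since rapid import can imitate production.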